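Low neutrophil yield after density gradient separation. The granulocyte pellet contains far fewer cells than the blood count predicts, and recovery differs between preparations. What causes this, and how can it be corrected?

The likeliest cause is that neutrophils are staying above the pellet, because activated or ageing cells become less dense. To locate the loss, keep every fraction from one preparation and count neutrophils in the starting blood, mononuclear band, gradient medium, pellet and washes. Use differential counts, and compare with the absolute neutrophil count multiplied by blood volume.

1. Neutrophils in the mononuclear band suggest a density shift. Process blood within two hours, keep it at room temperature and use endotoxin-free reagents. Inflammation and pregnancy also produce low-density neutrophils, so if the loss follows particular donors, avoid a density step.

2. Cells spread through the medium suggest poor separation. Bring the medium and centrifuge to 18 to 22°C, since cold medium is denser. For human blood, dilute 1:1, layer over 1.077 g/mL medium and spin at 400 g for 30 to 40 minutes with the brake off. Other species may need different conditions.

3. A shortfall just after harvesting suggests aspiration loss. Granulocytes lie directly on top of the red cells, so leave a few millimetres of medium above them. In cattle and sheep, they extend into the red cell layer, so lyse that whole layer.

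4. A drop during red cell removal suggests overlong lysis or sedimentation. Limit water lysis to 30 seconds before restoring tonicity, or ammonium chloride to 5 to 10 minutes. With dextran, collect the upper layer after 20 to 30 minutes.

5. Clumps or falling counts during washes suggest activation and adhesion. Use polypropylene tubes and calcium- and magnesium-free buffer with 0.5% BSA and 2 mM EDTA. Spin at 300 g and loosen pellets gently before adding buffer.

Recovery of roughly 50 to 70% is reasonable, and fixed timings should make it more consistent. If it remains poor, use immunomagnetic negative selection directly from whole blood where a kit exists for your species, or red cell lysis alone when purity matters little.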